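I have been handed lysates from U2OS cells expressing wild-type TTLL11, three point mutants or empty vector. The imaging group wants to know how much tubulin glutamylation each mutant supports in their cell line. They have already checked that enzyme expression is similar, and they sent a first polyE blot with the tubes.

I need a β-tubulin antibody on that membrane. In HEK293T, TTLL11 also modifies an unknown protein between α and β, even when its microtubule binding is weakened. Measuring that band would flatter defective mutants, and it survives empty-vector subtraction. The evidence is qualitative and U2OS may differ, so I'll add binding-defective I594W and look for a persistent middle band. I'll resolve the region, locate both tubulins by antibody and box β alone. Then I'll divide by total tubulin, subtract the empty-vector ratio and scale to similarly corrected wild type.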